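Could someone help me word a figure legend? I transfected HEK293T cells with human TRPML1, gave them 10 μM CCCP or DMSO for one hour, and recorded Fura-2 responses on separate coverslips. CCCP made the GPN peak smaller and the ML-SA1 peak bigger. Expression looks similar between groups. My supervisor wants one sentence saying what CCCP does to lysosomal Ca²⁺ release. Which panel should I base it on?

Use both, because one mechanism explains them. ROS from CCCP-stressed mitochondria keep TRPML1 partly active, which can run down the store sampled by GPN. Those sensitized channels also open more readily with ML-SA1. Since efflux scales with open probability as well as channel number and driving force, the peak can grow despite the loss, even in transfected cells. Either panel alone would mislead.

Make sure the recordings used Ca²⁺-free bath with 1 mM EGTA and a subsaturating agonist dose. Report a CCCP/DMSO ratio of baseline-subtracted peaks for each probe. You could then write, "The reduced GPN response and enhanced ML-SA1 response are consistent with sustained TRPML1 activation and partial store depletion."

Keep "consistent with," as you have no luminal measurement and GPN can affect the ER. For a firmer claim, show elevated basal current by whole-endolysosome patch clamp. Most of that elevation should go away with 5 mM N-acetylcysteine or when you express zebrafish TRPML1.1, which lacks the oxidant response. Include lysosomal pH and acute CCCP controls to address its protonophore activity.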